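Can a customary buffer spoil a measurement? Mass spectrometrists watching enzymes build iron-sulfur clusters get clean spectra in ammonium acetate, yet that salt slows the reaction. Acetate possibly competes for iron, or for the substrate site of the enzyme that supplies sulfur.

Botanists staining cell walls meet something similar. The 500 mM salt that suits one antibody family can leave others labelling faintly, probably by weakening their grip on wall sugars, so a plentiful target looks scarce. In both cases the medium suppresses what is being measured.

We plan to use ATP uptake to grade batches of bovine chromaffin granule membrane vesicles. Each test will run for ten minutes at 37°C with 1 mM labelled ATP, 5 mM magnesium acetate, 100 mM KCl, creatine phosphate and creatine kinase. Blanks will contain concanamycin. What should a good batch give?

This recipe also carries a concentrated salt, whose minor effects can add up. Chloride stands where acetate and the staining salt stood, though its mechanism is unknown. Expect even good batches to read near the blank and be wrongly rejected. Lost membrane potential does not explain this, as most persists. The chloride optimum is far lower, and climbs with ATP.

1. Use 5 mM chloride at 1 mM ATP, balancing salts with gluconate or acetate, which these vesicles tolerate.
2. Exclude sulfate, phosphate and phosphoenolpyruvate, which inhibit uptake.
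3. Before grading at another ATP concentration, find its optimum by testing 0 to 100 mM chloride.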